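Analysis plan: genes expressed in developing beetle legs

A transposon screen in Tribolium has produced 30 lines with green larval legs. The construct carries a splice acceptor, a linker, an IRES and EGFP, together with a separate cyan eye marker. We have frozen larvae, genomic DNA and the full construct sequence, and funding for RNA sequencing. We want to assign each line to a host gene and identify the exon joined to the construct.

All searches and transcript primers will be anchored in the EGFP coding sequence, which every transcript producing green fluorescence must retain. Splicing can skip the designed acceptor for a cryptic one just before the reporter, removing the linker and IRES. Searching beside the designed acceptor would then recover nothing, or only minority isoforms. Neither brightness nor splice-site scores exclude this.

1. We will sequence individual lines or small pools with long paired reads, because short reads leave little host sequence to map.

2. We will search both orientations for the first bases of EGFP, using enough to have no genomic match. Because the cyan marker may share those bases, mates must match EGFP at positions that distinguish the two.

3. We will read upstream until each sequence stops matching the cassette, record that junction, trim the retained cassette bases, and map the remainder.

4. For unresolved lines, we will perform 5' RACE on leg RNA. Antisense primers will start around positions 200–300 from the start codon for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR, adjusted where possible to avoid sequence shared with the marker. Unexpectedly short products will also be sequenced.

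5. Each junction must follow a cassette AG and coincide with a host splice donor. We will allow for unannotated untranslated exons, even tens of kilobases before the coding region.

6. Genomic flanking PCR must place the insertion downstream of that exon, correctly oriented.

7. We will compare acceptors between lines and inspect coverage across the cassette. Low IRES coverage will count only as supporting evidence, since length and structure also affect counts. Where the IRES is removed, translation may depend on the host reading frame.

Evidence for this bypass is limited, and the RACE design is inferred from sequencing. Our own junction reads will establish which acceptor this construct uses.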